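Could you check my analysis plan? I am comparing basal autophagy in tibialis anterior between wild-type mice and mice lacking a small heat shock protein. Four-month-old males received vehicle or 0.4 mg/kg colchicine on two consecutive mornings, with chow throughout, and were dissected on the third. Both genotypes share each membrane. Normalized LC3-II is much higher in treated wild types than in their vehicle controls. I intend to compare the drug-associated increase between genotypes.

LC3-II reports flux through the amount that accumulates when clearance is restricted. Colchicine usually produces that buildup in fed muscle, but not in every laboratory, so each colony needs checking. When it is missing, genotype differences can be hidden, and fasted groups become useful.

Your fed wild types already show a clear buildup, and your question concerns basal autophagy, so proceed as planned. Subtract the vehicle mean from the colchicine mean for each genotype, and test the genotype-by-colchicine interaction. You have no reason to withhold food or alter the dose.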